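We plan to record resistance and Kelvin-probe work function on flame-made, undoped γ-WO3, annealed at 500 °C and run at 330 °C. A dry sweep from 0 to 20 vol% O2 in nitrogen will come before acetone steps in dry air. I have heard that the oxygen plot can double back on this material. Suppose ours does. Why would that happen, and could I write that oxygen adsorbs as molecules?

You can offer molecular adsorption as a possibility, but it is unproven. Slow exchange of lattice oxygen could also be responsible, and the shape of your plot won't decide between them. What you heard about the behavior is right: on this material, dry oxygen gives a non-monotonic relation between resistance and work function, while acetone in dry air gives a log-linear one.

You can plan the analysis without knowing the cause. At 330 °C, take oxygen from 20% to zero and back, waiting for both signals at every level. Only a straight, retracing plot of ln R against φ qualifies as a band-bending reference. A line through points that double back changes slope according to which ones you keep.

For acetone, hold oxygen constant, measure both changes from dry synthetic air, and confirm that the points are log-linear and well clear of probe noise. Then fit ln(R/R_air) = Δφ/(mkT), with kT = 0.052 eV. Proportional changes in electron affinity or bulk Fermi position can hide in that slope. If your oxygen plot turns, show it unfitted and report the acetone m as apparent.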